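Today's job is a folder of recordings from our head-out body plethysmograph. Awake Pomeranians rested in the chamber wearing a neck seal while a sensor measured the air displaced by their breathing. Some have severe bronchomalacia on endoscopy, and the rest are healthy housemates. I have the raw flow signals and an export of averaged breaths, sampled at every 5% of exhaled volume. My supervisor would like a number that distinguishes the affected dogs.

My first thought was to score concavity in the export, but what would that file retain? Severely affected dogs can push most of their air out early and then trickle for roughly three quarters of expiration. Sampling by volume leaves that whole stretch with only a few points, and the curve may show no scoop. A chamber has this problem just as a mask does. I need the raw signals on a time axis.

I will take five to ten steady breaths per dog, measuring expiratory time, Te, up to the next sustained inspiration. On each flow-time plot, I will find where flow drops below 25% of its peak, after that peak, and divide the remaining time by Te. I will also plot the volume still to be exhaled, V(t), and calculate 100 × ∫V(t)dt / (tidal volume × Te). Even emptying gives 50%. I expect affected dogs to have higher median fractions and smaller median areas.

Drift, a leaking collar or a resting pause could imitate slow emptying, so I must check each. Any cutoff for this chamber will need testing against blinded bronchoscopy.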